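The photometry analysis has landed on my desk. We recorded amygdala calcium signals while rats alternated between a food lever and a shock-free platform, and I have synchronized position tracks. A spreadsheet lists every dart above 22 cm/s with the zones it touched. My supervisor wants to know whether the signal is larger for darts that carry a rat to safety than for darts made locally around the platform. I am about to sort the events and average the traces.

My averages will only mean something if the events are sorted correctly. The spreadsheet knows where a rat was while it exceeded 22 cm/s, which may be just the last fast stretch of a run from the lever. My "local" pile could therefore contain many real escapes, blurring any neural difference.

Before touching the calcium data, I will take each track from one second before onset to one second after offset and relabel it as platform, lever, both or neither. Escapes must visit the lever and then the platform. Local events must remain platform-only, and I will inspect their paths, since that label also admits approaches from open floor. I will keep the original onsets for aligning traces and flag windows containing shocks or neighboring darts.

I cannot predict how many labels will change, so I will cross-tabulate old against new, check clips, and try margins of 0.5 s and 2 s. Then I will average within each rat and show the contrast under both sortings, answering the safety question from the extended paths.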